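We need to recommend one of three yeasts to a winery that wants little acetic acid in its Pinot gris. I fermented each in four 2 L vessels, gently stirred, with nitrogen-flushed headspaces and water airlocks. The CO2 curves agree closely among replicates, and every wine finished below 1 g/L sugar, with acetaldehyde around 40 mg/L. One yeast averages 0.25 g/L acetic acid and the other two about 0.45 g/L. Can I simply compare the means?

Yes. Run a one-way ANOVA with Tukey intervals, treating vessels as replicates, and recommend the low producer if the differences hold.

Mixing is a concern in needle-vented 10 mL vials, where a motionless 5 mL repeats best. There, shaking adds scatter, usually trims acetic acid at 5 mL, and greatly inflates it and acetaldehyde at 3 mL behind normal-looking CO2 curves. Oxygen is the likely cause, and your flushed, airlocked vessels keep it out. Reports on that effect are mixed, so check replicate spread yourself if you ever move to vials.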